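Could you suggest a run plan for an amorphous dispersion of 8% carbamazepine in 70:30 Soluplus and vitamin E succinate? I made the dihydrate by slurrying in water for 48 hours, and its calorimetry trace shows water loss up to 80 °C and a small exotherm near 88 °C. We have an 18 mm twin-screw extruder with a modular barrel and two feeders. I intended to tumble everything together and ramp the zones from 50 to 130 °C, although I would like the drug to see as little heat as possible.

Melt the carrier first, cool it to about 60 °C, and feed the dihydrate separately just before an intensive kneading block. Your exotherm suggests that water loss leaves the drug briefly disordered and easier to dissolve. In a tumbled blend, it can recrystallize before the Soluplus is fluid enough to take it up.

1. Keep the drug fully hydrated until feeding, because anhydrous crystals seed recrystallization. Repeat the calorimetry for each batch, since matching diffraction patterns do not guarantee matching behavior.

2. Feed only Soluplus and vitamin E succinate at the main throat, and melt them through two kneading blocks at 140 °C.

3. Set the drug port, remaining barrel and die to 60 °C. Probe the arriving melt, which can be 5–10 °C hotter, and keep it below the onset of your exotherm.

4. Check rheology and torque, and adjust the plasticizer to give roughly 1,000–10,000 Pa·s. Do not rely on the released water to thin the melt.

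5. Set the second feeder to dry throughput × drug fraction / (1 − hydrate water fraction). At 6 g/min, you need 6 × 0.08 / (1 − 0.132) = 0.55 g/min of dihydrate, with 5.52 g/min of carrier.

6. Put a 90° kneading block immediately after the port, followed by long-pitch conveying elements. Without prompt mixing, even a low loading can recrystallize. Start at 200 rpm, with about one minute from port to die.

7. Run anhydrous carbamazepine at 0.48 g/min under the same conditions to confirm the benefit. Examine both products by polarized light microscopy, which catches crystals that diffraction and calorimetry miss.

If crystals remain, try earlier, stronger mixing or less drug before adding heat. The evidence for this approach is narrow, so measure residual water, dissolution and storage stability yourself.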